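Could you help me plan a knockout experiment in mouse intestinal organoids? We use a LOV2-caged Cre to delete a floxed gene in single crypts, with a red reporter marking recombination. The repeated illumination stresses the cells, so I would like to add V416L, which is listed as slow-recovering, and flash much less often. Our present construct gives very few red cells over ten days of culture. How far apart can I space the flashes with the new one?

Hold off on spacing, because that low background belongs to your present construct. Mutations that shift recovery in either direction often loosen the cage, and ten days of leak would leave permanent knockouts in crypts you never targeted. Experience varies among labs and fusions, so test this in your organoids.

1. Make several slow candidates alongside V416L.
2. Culture each with the parent for the full ten days at the same temperature. Illuminate half the wells and shield the rest, including from microscope light.
3. Count red cells in the shielded wells first. This comparison matters most. Drop candidates with unacceptable background or no light response.
4. Find the maximum achievable conversion, and give induction as (light − dark)/(maximum − dark), with the dark value beside it.
5. For those remaining, compare 10-second and 60-second cycles at 10–50% illumination. A slower variant should hold up better than the parent as gaps lengthen.

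Set your spacing from that last comparison. The fusion may gain only a small part of the lifetime extension listed for isolated LOV2.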